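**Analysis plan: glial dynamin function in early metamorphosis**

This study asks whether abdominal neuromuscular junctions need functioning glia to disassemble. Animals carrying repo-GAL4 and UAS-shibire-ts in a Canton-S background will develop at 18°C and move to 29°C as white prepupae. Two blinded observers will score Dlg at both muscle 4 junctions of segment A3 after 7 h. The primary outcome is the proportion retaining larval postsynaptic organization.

Driver-only and UAS-only crosses will run alongside the experimental cross from the first collection. The repo-GAL4 stock alone can arrest half or more of junctions, so a nearly normal UAS-only control could greatly exaggerate the glial requirement. Because evidence for that baseline is limited, we will measure our own.

We will report experimental arrest minus the higher control proportion, with a confidence interval accounting for clustering within animals. If driver-only arrest is high, we will backcross or adopt a driver with a verified low baseline before collecting more animals.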